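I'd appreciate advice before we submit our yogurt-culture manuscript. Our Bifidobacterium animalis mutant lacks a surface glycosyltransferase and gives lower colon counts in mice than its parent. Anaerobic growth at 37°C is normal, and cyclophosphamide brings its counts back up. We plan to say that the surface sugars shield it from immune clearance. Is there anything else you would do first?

Compare both strains at 36, 37, 38 and 39°C, and record day and night core temperatures in treated and vehicle mice. A mutant can pass at 37°C yet fail near the nightly peak of almost 38°C, and cyclophosphamide can remove about a degree. If mutant growth rate divided by parent growth rate is lower at vehicle temperatures, repeat with treated mice warmed to match controls. Losing the rescue implicates cooling. Keeping it leaves immunity, mucosal damage or microbiota changes as candidates. Evidence for cooling is thin, so let these checks decide.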